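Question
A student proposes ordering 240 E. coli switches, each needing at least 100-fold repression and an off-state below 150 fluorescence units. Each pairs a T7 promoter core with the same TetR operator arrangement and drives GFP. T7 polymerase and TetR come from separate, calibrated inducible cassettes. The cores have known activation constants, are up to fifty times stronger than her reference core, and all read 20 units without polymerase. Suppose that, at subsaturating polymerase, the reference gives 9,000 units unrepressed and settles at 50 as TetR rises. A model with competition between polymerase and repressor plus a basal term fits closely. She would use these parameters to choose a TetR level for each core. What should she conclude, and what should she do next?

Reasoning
The reference passes comfortably, with 180-fold repression and an off-state of 50. What I need to know is whether its fit transfers to stronger cores. A competition model assumes that bound repressor excludes polymerase, so enough TetR can always compensate for a stronger promoter, leaving only a fixed basal signal.

Could that floor simply be autofluorescence or host transcription? Those would appear without polymerase, and they account for only 20 units. The other 30 depend on T7 polymerase. Could there just be too little TetR? The signal settles as TetR rises, and the cassettes are calibrated, so that seems unlikely. Differences in operator arrangement are excluded by design.

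That leaves two serious readings. The 30 units might come from T7 transcription starting elsewhere, which could be constant across cores. Or polymerase might still initiate occasionally at the core with TetR bound. The exclusion picture comes from bulky bacterial polymerase, and I cannot assume it holds completely for this smaller, unrelated enzyme. In that case the leak should grow with core strength, and more TetR would not remove it. Both readings fit one core equally well, because the basal term absorbs either.

The difference matters. If the leak scales proportionally, the off-state is about 20 plus 30 times the relative strength. It crosses 150 at a little over four times the reference and approaches 1,500 at fifty times. Since polymerase is subsaturating, there is room for that increase, and the on-state may level off first, eroding fold repression too. I think a scaling leak is the likelier reading, though these data do not prove it.

She should conclude that the reference works, but that its parameters cannot yet set TetR for the library. Before ordering, she should build the strongest core and one about five times the reference, then titrate TetR to the plateau at the same polymerase level. If both floors stay near 50, she can proceed. If they climb, she should refit with a core-dependent leak and order only cores predicted to meet both limits.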